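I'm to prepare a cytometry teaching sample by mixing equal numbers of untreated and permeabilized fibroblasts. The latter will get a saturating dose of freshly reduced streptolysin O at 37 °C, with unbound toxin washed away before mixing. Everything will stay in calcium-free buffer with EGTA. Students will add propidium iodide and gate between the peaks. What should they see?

Toxin carrying over to the untreated cells is the natural worry, but the wash deals with that.

The gate gives me pause, because a rule that recognises only strong signals undercounts whenever weak ones exist. In repair experiments, partly resealed cells can stain so lightly that a valley gate calls them healed. Labs report this inconsistently, so people comparing repair should check their dim peak against a no-toxin control.

But that needs cells with only a slight leak. Saturating toxin wounds mine heavily, and without calcium they can't reseal, while the untreated ones have no pores at all. I expect two well-separated peaks, with about half the cells bright, plus a little background death. The students can gate in the valley as planned.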